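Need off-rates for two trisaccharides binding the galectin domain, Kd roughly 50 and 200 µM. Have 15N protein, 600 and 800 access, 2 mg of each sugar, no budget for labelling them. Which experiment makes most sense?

Use protein-observed 15N CPMG relaxation dispersion at both fields, with a short HSQC titration first. Neither needs labelled sugar, and off-rates of tens to a couple of thousand per second are plausible here.

1. Titrate each sugar into about 100 µM protein over eight to ten points, reaching roughly 1 and 2 mM respectively. This gives Kd and the shift differences, and uses about 0.3 and 0.5 mg in 500 µL.
2. Prepare about 0.5 mM protein with 5 to 10% bound, which takes only tens of micrograms of sugar.
3. Record constant-time CPMG with a 40 ms delay and about 12 frequencies from 50 to 1000 Hz, including duplicates. Run the free protein too, to exclude its own exchange, and match the calibrated temperatures between magnets.
4. Fit the responding residues globally, checking both the shift differences and the bound population against what the titration predicts. The off-rate is the exchange rate multiplied by the fraction of free protein.

Quantify the sugar stocks by proton NMR against a standard, because they hold water and weigh unreliably. If the fitted population is still too low and binding-site peaks stayed weak near saturation, exchange within the complex may be raising the bound R2, which the usual fit assumes equals the free R2. Fix the population from the titration Kd and your concentrations, float both R2 values, and report off-rates from both fits.

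Try fitting the titrations in TITAN before booking CPMG time, since clear exchange broadening may give you the rates already. If exchange is too fast for CPMG, cool the sample or use R1rho. If you see separate free and bound peaks, try ZZ-exchange near half saturation.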